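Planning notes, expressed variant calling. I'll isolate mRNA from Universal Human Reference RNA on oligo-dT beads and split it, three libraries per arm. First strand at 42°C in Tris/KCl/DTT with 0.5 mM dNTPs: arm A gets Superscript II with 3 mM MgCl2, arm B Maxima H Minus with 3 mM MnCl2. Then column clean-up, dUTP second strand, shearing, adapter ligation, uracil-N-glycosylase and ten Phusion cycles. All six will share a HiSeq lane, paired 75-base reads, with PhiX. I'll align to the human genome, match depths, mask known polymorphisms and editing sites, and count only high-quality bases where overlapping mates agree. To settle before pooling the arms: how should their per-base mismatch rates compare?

A mismatch in these reads records any difference between the library molecule and the genome, whether it came from the RNA or from copying it. Requiring high-quality agreement between mates removes most sequencing errors, but both mates read the same insert and will agree on a reverse transcription error. Uracil-N-glycosylase removes the second strand, leaving the first strand and its mistakes to be amplified. PhiX never undergoes reverse transcription, so it cannot report this problem.

The main risk is therefore unequal first-strand fidelity. Both enzymes derive from MMLV reverse transcriptase, and their identities alone would suggest only a modest difference. However, arm B also replaces magnesium with 3 mM manganese, which relaxes nucleotide selection and promotes mismatch extension. The dNTPs bind some of the metal, but this remains manganese-driven synthesis with no magnesium competing. Column clean-up removes the metal without undoing the errors.

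Shared background could hide the difference only if it greatly exceeded the reverse transcription errors. As rough estimates, magnesium-supported reverse transcription makes one error per 10,000 to 30,000 bases, while ten Phusion cycles contribute around one per 100,000 or fewer. Shearing damage, misalignment and unmasked real variants add a floor common to both arms. That floor may compress the ratio, but it is unlikely to conceal a severalfold or greater rise in miscopying. Even with no true variants present, arm B would show excess substitutions, mostly at low allele fractions, with some recurring at error-prone sequences or modified bases.

Arm B should have a clearly higher per-base mismatch rate, plausibly severalfold, although the exact factor needs measuring. The arms should not be pooled as equivalent for variant calling, particularly for rare alleles or poorly covered transcripts. Arm A should supply the calls, or arm B should be remade with 3 mM MgCl2. As planned, the difference cannot be attributed to Maxima itself, because enzyme and metal change together.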